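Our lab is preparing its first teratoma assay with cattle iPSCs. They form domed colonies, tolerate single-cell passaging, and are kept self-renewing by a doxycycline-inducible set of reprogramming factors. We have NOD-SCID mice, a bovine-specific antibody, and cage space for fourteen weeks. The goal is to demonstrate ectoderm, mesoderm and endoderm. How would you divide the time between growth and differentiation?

Dividing it that way supposes that what you grow in the first phase will stay put during the second. When proliferation is being forced, that may not hold, because the resulting tissue can need the same input just to maintain itself.

This is probably why tumors from doxycycline-dependent pig iPSCs regress. They can take some seven weeks to get near 10 mm, then lose half that diameter in their first week off the drug. Your cells are sustained in the same manner, so I suspect that a generous differentiation period would cost you the specimen and make the line look incapable. The pig timings come from one line, however, and cattle may differ. Measuring your first tumors through withdrawal should tell you.

Give most of the time to growth. Start at least six mice on 2 mg/mL doxycycline in drinking water at injection, and follow an untreated group for just as long. Withdraw animal by animal as tumors approach 10 mm, within your humane limits, and use calipers daily from then on. Plan to harvest on the seventh day, or sooner if a diameter halves or declines to 5 mm. Pig grafts can show all three lineages that early, though morphology alone may miss some, so pair your bovine antibody with stains for βIII-tubulin, smooth muscle actin and SOX17.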